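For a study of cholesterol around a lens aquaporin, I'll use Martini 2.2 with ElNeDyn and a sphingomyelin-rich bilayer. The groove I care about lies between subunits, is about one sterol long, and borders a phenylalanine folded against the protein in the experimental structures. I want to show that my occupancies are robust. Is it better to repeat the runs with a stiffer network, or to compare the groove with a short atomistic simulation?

Varying a restraint mainly tests the things that it acts on. When a result also depends on something outside its reach, every setting may give the same wrong answer, which then passes for robustness.

Stiffer springs would tighten your backbone while leaving the phenylalanine free to rotate toward the lipid. A tyrosine does this in monoamine transporter models, with a considerable effect on cholesterol binding. I would only suspect it in an aquaporin, but a ring lying across your groove should depress occupancy at either stiffness, and one making extra contacts might raise it.

Take the atomistic comparison, and look specifically at the side chains lining the groove. Map that trajectory to beads, and measure each bulky residue's distance from outermost bead to core backbone. Plot the same distances over a few coarse-grained microseconds, subunit by subunit. If a ring moves out and stays out only in Martini, restrain its distance to the reference value in all four subunits, adjusting the strength to match the atomistic orientation and never a hoped-for occupancy. Begin again with the rings inward, and keep those restraints active to the last production frame.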